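Thioflavin T glows when it slips into grooves on an amyloid fibril. Grow the fibrils with an amphipol polymer and the glow can almost vanish, possibly because polymer lies over the grooves. Repeating the measurement just gives you the same dim answer.

The serum protein C1r can be equally elusive. Certain antibodies miss it in well after well, probably because its companion proteins are in the way. In each case, a suspected covering creates a bias that averaging cannot remove.

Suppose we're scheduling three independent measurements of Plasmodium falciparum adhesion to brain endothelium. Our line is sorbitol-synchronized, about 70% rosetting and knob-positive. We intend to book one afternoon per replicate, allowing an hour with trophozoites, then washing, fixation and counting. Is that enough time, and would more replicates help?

Before budgeting for precision, notice that every replicate presents an already occupied surface, so all could read low together. Rosette partners are our polymer or companion proteins, probably keeping the adhesin from the endothelium. We could buy a very reproducible false negative.

Don't book a purification step, because isolated mature cells clump together. Book two days per replicate, with endothelium seeded at least 48 hours earlier. On the first, add unpurified rings, so they settle before rosetting and mature overnight. On the second, protect their weak attachment by inverting the slide in warm medium for 30 minutes while unbound cells fall. Other laboratories' results vary, so schedule a pilot comparing ring and trophozoite starts, washed alike, before fixing the replicate number.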